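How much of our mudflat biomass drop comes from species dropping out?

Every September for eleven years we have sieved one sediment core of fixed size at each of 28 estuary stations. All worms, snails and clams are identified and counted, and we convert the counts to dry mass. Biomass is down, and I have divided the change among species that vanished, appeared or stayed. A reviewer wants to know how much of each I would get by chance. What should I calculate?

Divide each core's animals at random into two halves, so that your chance baseline comes from within a single year. For N animals, draw k from a Poisson distribution with mean N/2, redrawing if a half would be empty. Pick k animals without replacement for A, leaving the rest as B.

Run your partition from A to B and from B to A. No time separates them, so these results are your zero-year point. Then redo the between-year comparisons with those same halves, A with A and B with B, reporting mass per half-core. Whole cores miss fewer species and would not match the baseline.

Regress each component on years elapsed, including zero, with random effects for station and both years. Fit 1,000 random subsets that use each core only once, and report the median and central 95% of estimates.

Avoid pooling two years and reshuffling with their totals fixed. That reproduces any across-the-board decline, which you would then subtract as chance.

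Clumped animals can make halves understate noise, so check against duplicate cores if you can.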